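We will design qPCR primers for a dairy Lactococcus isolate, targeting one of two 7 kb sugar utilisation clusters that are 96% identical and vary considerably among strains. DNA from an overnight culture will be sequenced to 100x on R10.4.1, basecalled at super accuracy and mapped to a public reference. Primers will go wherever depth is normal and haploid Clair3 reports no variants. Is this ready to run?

The last step trusts silence in a region where reads have two plausible homes. When reads are placed by resemblance, and the sample has drifted from both templates, some settle on the wrong one. Their bases dilute the true allele, and a caller expecting a single answer may report nothing.

Your clusters could exchange reads in this way while keeping normal depth. The isolate would look more like the reference than it is, and you might put a primer over a real SNP. An absence of calls in a long, variant-dense repeat leaves its sequence unresolved, so add these steps before ordering.

1. Inspect base counts across both copies, looking for mixtures well above single-copy noise.
2. Call again with Medaka, using the matching basecaller model. It can recover such SNPs, though the evidence is thin.
3. Rebuild each copy from reads extending well into unique flanks, ideally on both sides, and check that the mixtures disappear.
4. Design the primers from those copy-specific sequences.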